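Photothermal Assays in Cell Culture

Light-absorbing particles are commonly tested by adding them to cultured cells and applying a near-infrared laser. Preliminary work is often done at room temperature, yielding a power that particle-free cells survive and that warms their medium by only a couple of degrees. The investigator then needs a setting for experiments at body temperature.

Assume that the earlier power will injure cells at 37 °C, where tolerance can be three to five times lower. Thermal dose computed from bulk warming can wrongly indicate safety, possibly because the illuminated cells run hotter than the probe. Titrate each line again without particles, under final assay conditions, rising in small steps from one tenth of the earlier power. Stay below the first drop in 24-hour viability relative to equally warmed, unirradiated controls. The size of the shift is not widely documented and needs checking on each apparatus.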